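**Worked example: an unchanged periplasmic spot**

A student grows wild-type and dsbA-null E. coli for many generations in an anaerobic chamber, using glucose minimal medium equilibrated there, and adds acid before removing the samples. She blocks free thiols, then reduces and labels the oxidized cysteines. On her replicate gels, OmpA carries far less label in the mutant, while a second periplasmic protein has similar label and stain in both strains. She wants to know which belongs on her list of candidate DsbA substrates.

An unchanged spot can mislead when cells have grown with plenty of oxygen. Some DsbA substrates then acquire disulfides without the enzyme, probably by air oxidation, and the remedy is to compare both strains in filled, sealed tubes beside an aerated pair.

These cells, however, made their proteins in an anaerobic chamber and were quenched before leaving it. Air had no opportunity to stand in for DsbA, and the loss of label from OmpA confirms that the defect is visible. Additional cultures in sealed tubes would remove no further background.

The student should therefore analyze the gels she has. She normalizes label and stain to abundant cytoplasmic proteins such as EF-Tu and GroEL, calculates label per protein, and divides the wild-type value by the mutant value. Envelope proteins with conserved cysteine pairs and reproducible ratios of 1.5 or more become candidates.

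OmpA goes on the list. The second protein stays off it, because its steady-state oxidation shows no detectable dependence on DsbA under these conditions.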